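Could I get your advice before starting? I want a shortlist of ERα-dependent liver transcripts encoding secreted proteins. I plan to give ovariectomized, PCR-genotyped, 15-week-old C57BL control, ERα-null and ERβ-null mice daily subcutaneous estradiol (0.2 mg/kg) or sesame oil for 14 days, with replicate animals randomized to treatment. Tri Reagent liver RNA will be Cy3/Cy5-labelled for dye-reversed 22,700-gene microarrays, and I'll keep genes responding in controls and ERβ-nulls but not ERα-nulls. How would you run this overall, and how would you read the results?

Your comparison depends on the knockouts separating the two receptors, so I'd first check which ERα allele you have. The original insertion line makes a little truncated receptor with residual activity, whereas the exon-deletion lines are effectively null. Residual responses would have to approach those of controls to seriously mislead you, and they would mainly cost you candidates without adding false ones. Conversely, ERβ is scarcely expressed in hepatocytes, so its loss should leave most liver responses intact. Neither problem is likely to overturn the shortlist.

The other consideration is that two weeks of estradiol affects the whole animal, including growth hormone secretion, feeding and fat mass. A fair share of hits may be indirect. They still count as ERα-dependent, so this only limits claims that liver ERα regulates them directly.

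I'd run it as planned, allowing about two weeks after ovariectomy for washout and using a low-phytoestrogen diet. Collect the same liver lobe at a fixed time of day and interval after the last injection. Record uterine weight, which should rise strongly in controls and ERβ-nulls and little or not at all in ERα-nulls. Hybridize estradiol against oil within each genotype, treating dye reversals as technical replicates. Select genes on the genotype-by-treatment interaction, requiring a same-direction response in controls and ERβ-nulls and a demonstrably smaller one in ERα-nulls, since a nonsignificant result alone doesn't show that a response is absent.

Expect broadly similar responses in controls and ERβ-nulls, with most lost in ERα-nulls. You can read that set as ERα-dependent liver transcripts, keeping strongly blunted responders as a second tier. Then filter for signal peptides and extracellular annotation, excluding membrane-anchored and endoplasmic reticulum-resident proteins. Rank by effect size and liver abundance, confirm the leaders by qPCR, and measure their proteins in plasma saved from the same mice.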